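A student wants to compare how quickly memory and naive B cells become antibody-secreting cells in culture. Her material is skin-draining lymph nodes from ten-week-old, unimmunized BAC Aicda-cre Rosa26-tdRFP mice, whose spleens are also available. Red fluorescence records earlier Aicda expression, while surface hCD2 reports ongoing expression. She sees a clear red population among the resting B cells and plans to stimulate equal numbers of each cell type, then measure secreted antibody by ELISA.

Question 1. Most people would begin by plating mature RFP⁺hCD2⁻ cells as memory. How could that mislead her?

Answer. Weak Aicda expression during development can switch the reporter on permanently without visible hCD2. Those cells become CD93⁻ naive cells and enter lymph nodes. Both cultures could thus be largely naive, hiding a real difference.

Question 2. How can she tell whether this affects her colony?

Answer. Experience varies from lab to lab, so she needs her own measurement. In each mouse she should find the red fraction of splenic transitional T2 cells (b) and of mature non-germinal-center node cells (f). With constant labeling and equal survival, b/f roughly gives the developmental share. If b is almost as large as f, redness says little about memory.

Question 3. What should go into the memory wells?

Answer. She should use resting red cells with independent evidence of memory, namely an IgM⁻IgD⁻ phenotype, ideally with IgG or IgA. IgM⁺ cells expressing CD73, CD80 or PD-L2 can be plated separately. She should accept losing marker-negative memory and combine mice if numbers fall short.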